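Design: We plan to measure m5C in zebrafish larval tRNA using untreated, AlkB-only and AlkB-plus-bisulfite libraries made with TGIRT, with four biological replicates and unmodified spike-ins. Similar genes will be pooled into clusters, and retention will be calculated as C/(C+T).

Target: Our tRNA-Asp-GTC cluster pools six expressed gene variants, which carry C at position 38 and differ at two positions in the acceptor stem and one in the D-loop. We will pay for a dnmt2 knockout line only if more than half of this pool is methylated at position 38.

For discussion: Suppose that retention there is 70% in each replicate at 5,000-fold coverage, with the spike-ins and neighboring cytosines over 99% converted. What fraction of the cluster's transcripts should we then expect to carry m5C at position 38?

Retention of 70% means that seven in ten reads resisted conversion at position 38, so what matters is whether those reads fairly represent the transcripts. Pooling would mislead us if some variants encoded T there, because their reads would look like converted, unmethylated molecules. All six carry C, and their differences lie elsewhere. They may be methylated unequally, but our criterion concerns the pool, so an average weighted by abundance is what we want.

Too little bisulfite treatment could inflate retention, particularly in a tightly folded tRNA that the spike-ins mimic poorly. However, the neighboring cytosines in the same molecules are over 99% converted, which makes structural protection an implausible source of a 70% signal. Longer treatment has almost nothing left to convert and would mainly fragment the RNA and begin to deaminate m5C itself. If that is already happening, our figure is slightly low, which only strengthens the decision.

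Other modifications can also resist bisulfite, but C38 in tRNA-Asp is the characteristic Dnmt2 target, making m5C much the likeliest explanation. Our untreated and AlkB-only libraries will show any C-to-T signal that arises without bisulfite. Sampling noise is small, at under one percentage point for 5,000 independent reads, and agreement among four biological replicates argues against a chance amplification artifact.

Unequal recovery is the one thing that replication cannot exclude, since variants or modification states may ligate and copy differently. Yet methylated molecules would have to be recovered about 2.3 times as efficiently as unmethylated ones to turn a true 50% into an observed 70%. With such similar sequences, AlkB removing major blocks to reverse transcription, and TGIRT reading through structure, we have no particular reason to expect a bias that large.

We should expect about 70% of the cluster's transcripts to carry m5C at position 38. The exact figure could be off by several points, but we can be quite confident that it exceeds half. If we get these results, we should go ahead and pay for the dnmt2 knockout line.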